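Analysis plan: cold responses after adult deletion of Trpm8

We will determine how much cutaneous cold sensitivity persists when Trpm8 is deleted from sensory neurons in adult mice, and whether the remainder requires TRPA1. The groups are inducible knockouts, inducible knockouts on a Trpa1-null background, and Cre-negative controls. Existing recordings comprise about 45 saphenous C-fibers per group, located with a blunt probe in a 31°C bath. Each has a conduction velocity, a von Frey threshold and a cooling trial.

An immediate comparison of these recordings could understate the surviving response and wrongly equate the two knockouts. With 45 units, a class forming up to about 3/45, or 7%, of the population could go unsampled. Its members might fire strongly to cold while having unremarkable conduction velocities and von Frey thresholds, so agreement on those measures offers no protection.

We will therefore add an independent ice search to all three groups.

1. We will hold the bath at 33–35°C and raise the flow for quick rewarming. Our earlier baseline could mask fibers that activate in the low thirties.
2. We will divide filaments until each has C-fiber activity and one to five mechanical fields, and use these to set a gain that reveals small spikes.
3. We will move a 1 cm³ ice cube slowly over the corium without contact, seeking prompt, brisk firing that ends soon after removal.
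4. Each spot will be ringed, verified as a single unit, rewarmed and cooled to about 7°C over 60 seconds.
5. Each unit will be probed, because ice detects both nociceptors and pure thermoreceptors.
6. All filaments will be logged, including negative and multi-unit ones. Incidence will be positive filaments divided by filaments tested, with at least 100 tested per knockout.

The percentage of cold-responsive units will come solely from the probe search, because ice selects for vigorous firing. We will also collect probe-located units at the new baseline, cooling every one, so that holding temperature cannot explain differences between searches.

Outcomes will be spike count, peak rate, threshold and static fraction, defined as near-plateau spikes divided by all spikes. The temperature trace will set that window. We will plot outcomes by search method before any pooling.

We will report depletion only after comparable search effort, and treat TRPA1 dependence as provisional until it is confirmed with an antagonist.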